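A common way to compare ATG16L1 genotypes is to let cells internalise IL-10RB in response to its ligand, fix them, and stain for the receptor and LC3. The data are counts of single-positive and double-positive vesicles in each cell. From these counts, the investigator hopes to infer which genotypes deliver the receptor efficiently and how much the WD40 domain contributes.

Double-positive vesicles form by arrival and disappear by onward trafficking or degradation. At balance, their number equals arrival rate divided by removal rate. Fast removal, the probable situation with IL-10 alone, thus pushes every genotype towards background.

It follows that removal must be slowed. Pretreat all lines with bafilomycin A1, initially 75–100 nM for one to two hours, and maintain it with ligand. Needing the WD40 domain does not make a process bafilomycin-sensitive, and here the drug uncovers the dependence. Because evidence is limited, confirm that full-length cells exceed WD40-deleted controls before comparing others.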